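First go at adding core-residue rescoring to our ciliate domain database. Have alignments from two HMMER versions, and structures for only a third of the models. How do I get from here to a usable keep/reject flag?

I would calibrate the flag on the models with structures, use separate cutoffs for each HMMER version, and allow a third value, unresolved, so that a missing structure never causes a rejection.

1. Check the translations. Many ciliates read TAA and TAG as glutamine, while Euplotes reads TGA as cysteine, and the wrong code truncates real domains.

2. Define the core. Map each structure onto its model's match states, starting with DSSP helix and strand positions plus residues below about 20 to 25% relative accessibility. Check the numbering in both versions, since rebuilt models can differ.

3. Cover the remaining models with AlphaFold predictions of representative seed sequences, using regions with pLDDT above 70. Where those fail, use conserved, rarely gapped columns with predicted secondary structure. Record each mask's source.

4. Rescore the existing alignments, summing emission and transition scores over the core. HMMER2 stores scaled log-odds and HMMER3 stores negative natural log probabilities, so convert both to log-odds in bits. Get core E-values from each model's calibration and your database size. Record the fraction of the whole core covered, because a short local match can score deceptively well.

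5. Build a benchmark with a few hundred correct and wrong-fold hits per version, using SCOP or CATH assignments. Add shuffled ciliate sequences to test composition bias, and hold out whole families for validation.

6. Choose each version's cutoff for the same error target, such as 1% of its reported wrong-fold hits passing. The original E-value thresholds do not automatically carry over to core scores. If you ran HMMER2 glocal and HMMER3 local, HMMER3's wrong hits will tend to look more significant, probably in part because it reports preselected, high-scoring fragments. Its core E-value cutoff may need to be roughly 100 to 1,000 times stricter, but let your benchmark set the value.

7. Keep hits that pass and cover roughly 70% or more of the core, tuning that figure on the benchmark. Reject well-covered hits that clearly fail. Mark fragments, conflicts between versions and unreliable masks as unresolved, then merge overlapping calls so each domain counts once.

Try about 20 familiar families first. For those, also build masks without using the experimental structures and compare the flags, which shows how far to trust the other two thirds. If agreement is poor, retain the original thresholds for those models.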